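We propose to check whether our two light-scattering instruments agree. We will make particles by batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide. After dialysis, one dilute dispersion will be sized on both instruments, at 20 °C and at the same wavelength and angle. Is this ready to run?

The synthesis pairs a fast, hydrophobic monomer with a slow one, and in such mixtures the first can form particles that the second never joins. This recipe may well give nearly pure comonomer spheres with no thermal response, probably because the chains grow too hydrophobic to admit VCL. That would ruin a study of swelling.

It can mislead, however, only if the conclusion depends on composition or on heating. Yours depends on both instruments seeing the same sample at the same temperature. Particles without VCL are still uniform spheres, and the instruments should agree on them equally well.

Go ahead with the batch recipe. Equilibrate the dispersion at 20 °C, take replicate readings on each instrument, and compare the mean diameters.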